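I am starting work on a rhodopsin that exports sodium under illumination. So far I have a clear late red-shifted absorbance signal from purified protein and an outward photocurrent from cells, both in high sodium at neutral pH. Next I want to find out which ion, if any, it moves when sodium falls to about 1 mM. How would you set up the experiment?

Most people would first swap NaCl for KCl and ascribe anything left to trace sodium or protons. However, the sodium pump KR2 also moves potassium weakly, so that swap can introduce a substrate.

Use three conditions at equal pH and ionic strength: 110 mM sodium, 1 mM sodium with potassium, and 1 mM sodium with N-methyl-D-glucamine. The last cation is not transported and supplies your baseline. Attribute signal above that baseline in the potassium buffer to potassium, and see whether it rises with potassium while sodium stays fixed.

Then put the same cations in your patch pipette. Fit the light-off decay with two exponentials and average the time constants by amplitude: τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Short of saturation, extra substrate should boost stationary current and reduce τ.

Your red-shifted signal, called O, can fade without transport changing, so its loss is no proof of proton pumping. Test that electrically at low sodium over internal pH 6 to 9, with a proton pump as a positive control. Results elsewhere are inconsistent, so confirm each expectation in your rhodopsin.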